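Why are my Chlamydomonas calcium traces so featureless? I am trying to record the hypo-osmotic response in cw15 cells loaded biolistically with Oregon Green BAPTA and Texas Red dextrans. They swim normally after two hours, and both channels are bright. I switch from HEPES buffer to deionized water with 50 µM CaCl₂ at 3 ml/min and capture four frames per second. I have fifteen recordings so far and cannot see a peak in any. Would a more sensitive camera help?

The detail that stands out is cw15, which is wall-deficient. Such cells sound easier to stimulate, but they can give no cytosolic spikes under hypo-osmotic shock. Borrow a walled wild type before buying a camera.

Run both strains on the same day with your present solutions, since that near-water switch is appropriate. Calculate R as green divided by red, excluding the flagella. Apply Savitzky-Golay smoothing (window 5, order 2), fit R₀ by asymmetric least squares, and accept events with R/R₀ above 1.03 for at least two consecutive frames. Check this rule on unstimulated cells too. Upwards of half the walled cells should respond, typically with about four two-second spikes in the first minute.

Also give cw15 120 mM NaCl. Wall-deficient cells can outperform walled ones with salt, and a spike would show that your dye and camera work.

Wall-membrane contacts may help sense dilution, but the evidence is sparse and other strain differences could be responsible. Avoid claiming that cw15 never responds. Zero responders among n cells gives a 95% upper bound near 3/n, or about 20% for your sample.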